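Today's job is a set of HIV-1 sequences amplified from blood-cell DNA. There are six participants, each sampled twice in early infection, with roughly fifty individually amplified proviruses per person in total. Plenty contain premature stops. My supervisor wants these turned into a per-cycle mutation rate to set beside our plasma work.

The material matters most here. Cellular HIV-1 DNA often carries APOBEC3 edits, which hit the same sites independently. Counting all stops together would confuse editing with polymerase error. Merging all matches would also mislead: with fifty genomes and 5% of targets edited, I would lose over half the edited stops.

So I start by looking for excess guanine-to-adenine changes at tryptophan codons in the enzymes' preferred contexts. If I find it, those targets get their own numerator, denominator and rate. I merge their repeats only with evidence of descent, such as shared linked mutations outside hotspots.

At other sites, a match probably means that one defective genome left descendants. There I pool both visits and count each distinct stop substitution once per participant and founder lineage, giving N. T is the number of possible stop-creating substitutions at those sites across all genomes, duplicates included.

Assuming equally likely substitutions, the rate is 3N/T. I will attach an exact Poisson interval, list the repeats and show the unmerged figure, noting that inherited singletons could still inflate my estimate.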